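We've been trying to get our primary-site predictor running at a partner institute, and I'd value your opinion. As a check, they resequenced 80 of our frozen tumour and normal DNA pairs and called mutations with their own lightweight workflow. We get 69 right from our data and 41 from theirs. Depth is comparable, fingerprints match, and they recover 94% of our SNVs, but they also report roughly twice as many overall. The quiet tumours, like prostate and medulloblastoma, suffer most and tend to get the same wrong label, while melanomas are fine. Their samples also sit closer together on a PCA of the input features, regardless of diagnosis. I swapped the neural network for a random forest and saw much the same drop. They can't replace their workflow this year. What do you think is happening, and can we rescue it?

Their workflow is most likely adding a shared set of false calls, and yes, that's probably rescuable. One artefact may cause most of the loss, so a narrow filter could go a long way. About half their calls are extras, and a common background would swamp quiet tumours, spare melanomas and pull samples together on the PCA. Both models see the same distorted features, so swapping them won't help.

First, predict from only the calls you share. If that gives about 69 right, the extras are responsible, so look in their 96-channel spectrum for peaks shared across diagnoses. A peak in single-base runs, such as guanine repeats, needs a filter on that substitution and context. Recurrent sites or clusters in repeats suggest mapping artefacts, best removed with a panel of normals from their workflow and a repeat mask. Matches to gnomAD with allele fractions near 50% suggest germline leakage, needing population and matched-normal filters. Low-fraction C>A calls suggest oxidative damage, needing an orientation bias filter. All of these can run after their workflow. Rescore with each alone to see whether one dominates, then add the rest for routine use. If shared calls still fail, compare genome builds and feature extraction.

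If simple filters fall short, train a call-level filter using agreement with your calls as the label. Failing that, retrain the predictor with their extra calls spiked into your training genomes at varying doses, or run your caller on their BAMs if they can share them.

Develop on 50 pairs and keep 30 untouched, including when building the panel, with quiet tumours in both sets. Until it passes, hold back their predictions, especially that recurring label.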